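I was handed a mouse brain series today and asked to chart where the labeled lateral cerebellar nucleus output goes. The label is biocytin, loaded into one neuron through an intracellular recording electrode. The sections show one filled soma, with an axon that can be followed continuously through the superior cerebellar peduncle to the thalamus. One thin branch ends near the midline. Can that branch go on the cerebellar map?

Midline thalamic labeling would worry me after an AAV1-Cre injection here. Virus can escape an apparently contained site, probably along the peduncle, and infect parabrachial neurons, whose targets then pass for cerebellar ones. But this label went into a single cell through an electrode. No virus was injected, and the branch connects to the only filled soma. There is no parabrachial infection to look for. I will reconstruct the axon as usual, match its cut ends between sections, register the boutons to the atlas, and include the branch as this neuron's output.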